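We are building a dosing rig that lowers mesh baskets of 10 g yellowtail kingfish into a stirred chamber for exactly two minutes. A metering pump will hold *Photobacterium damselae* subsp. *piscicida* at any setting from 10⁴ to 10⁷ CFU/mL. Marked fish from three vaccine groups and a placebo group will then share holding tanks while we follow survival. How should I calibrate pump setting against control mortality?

Prepare the fish before calibrating the pump. Your rig delivers a brief bath, and this bacterium passes poorly through skin and mucus however precisely it is metered. Expect some deaths among intact kingfish, but relatively high survival and no dependable curve over those settings.

Once you have ethical approval, anesthetize each fish and make a single 1–2 mm scalpel cut on its tail before loading the basket. This makes mortality climb with concentration. The effect is known for one isolate at your fish size, so with a different isolate, first run small cut and uncut groups at the top setting, anesthetized alike and housed apart. Adopt the cut if only the cut group develops enough culture-confirmed disease, and omit it if intact fish already do.

Shared tanks keep tank effects from being mistaken for vaccine effects. However, low spread isn't established among freshly cut fish, so add cut fish given a sterile bath and test them for the bacterium.

Plan to build the calibration curve with cut, unvaccinated fish from the trial cohort, and set the pump from it.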